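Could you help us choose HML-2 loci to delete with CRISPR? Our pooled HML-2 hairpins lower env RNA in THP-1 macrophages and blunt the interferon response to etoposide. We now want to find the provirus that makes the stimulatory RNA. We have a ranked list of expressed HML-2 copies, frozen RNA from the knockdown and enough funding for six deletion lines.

First check that your shortlist should contain only HML-2. Its knockdown may also lower distant retroviral families, possibly through weakened interferon or NF-κB signaling, and those could supply much of the stimulatory RNA. Evidence is slim, so test your frozen samples. Assay about five expressed families regardless of hairpin similarity, using primers that cannot detect HML-2 and no-reverse-transcriptase controls. Calculate 2^(−ΔΔCt) against non-targeting cells, then repeat with single hairpins, with and without etoposide. If confidence intervals exclude meaningful drops, proceed with your best-expressed copies. If other families fall, compare their recovery in a double-stranded RNA immunoprecipitation, relative to input, before choosing deletions.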